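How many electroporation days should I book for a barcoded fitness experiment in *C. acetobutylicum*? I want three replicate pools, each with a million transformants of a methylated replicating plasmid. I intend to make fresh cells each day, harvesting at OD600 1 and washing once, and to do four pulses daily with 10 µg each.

Your timetable rests on the yield from cells gathered well into growth. Transformability can decline as a culture matures, perhaps through poorer uptake, so the moment of harvest can determine the whole workload. At roughly 20,000 transformants per pulse, you'd need 150 pulses, or nearly forty days.

Before booking those, try collecting five times as much culture at OD600 0.2–0.25. Wash it twice in cold anaerobic buffer, concentrate it 200-fold, add DMSO to 10%, and give pulsed cells at least four hours to recover. One pulse might then fill a pool. Aliquots reportedly keep for eight weeks at −80°C, which would also ease scheduling.

Results vary between labs, so book a pilot measuring the efficiency of both fresh and thawed cells. Calculate your pulses from that, leaving a margin for division during recovery, and make a separate batch for each replicate.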